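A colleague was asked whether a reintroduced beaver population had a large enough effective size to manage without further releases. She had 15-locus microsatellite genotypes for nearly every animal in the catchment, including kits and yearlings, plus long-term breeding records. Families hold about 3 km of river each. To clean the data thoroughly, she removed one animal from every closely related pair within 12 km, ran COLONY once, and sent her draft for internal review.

The 12 km setting needs revisiting before this draft informs any release. Thinning is meant to discount young still living at home, but this distance spans four territories and can remove relatives that have settled and bred. Although removing siblings seems bound to raise effective size (Ne), wide thinning of a near-census can lower it. In wolves the loss can be around two fifths. Evidence is limited, the mechanism is unconfirmed, and the size in beavers is unknown, so the revision should test it as follows.

Divide the samples into periods of one beaver generation. Choose a first-degree relatedness threshold by simulating known relationships from the catchment's allele frequencies. Thin pairs above it only within about 3 km, then run full-likelihood COLONY with a suitable mating system and a sample of the same order as Ne.

Repeat at 1.5, 6 and 12 km, tabulating estimates beside sample sizes. Also run random subsamples of those sizes. If they fall equally, sample size is a likely contributor. None of these differences represents a population trend.

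Next, use the breeding records to calculate Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, while k and V are the mean and variance of lifetime offspring that gained territories, counting only parents whose lives are complete. Prefer the distance that follows this value across periods. If the population is growing, compare with each period's closing years, which supply most samples. The wolf shortcut of equating Ne with family groups would need calibrating for beavers.

As a last check, obtain linkage disequilibrium estimates for local genetic groups, none exceeding a circle with a radius of twice the local mean dispersal distance. Pooling distinct tributary groups could depress the result. Add the estimates if FST is under about 0.2, and compare the total with the sibship figure.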